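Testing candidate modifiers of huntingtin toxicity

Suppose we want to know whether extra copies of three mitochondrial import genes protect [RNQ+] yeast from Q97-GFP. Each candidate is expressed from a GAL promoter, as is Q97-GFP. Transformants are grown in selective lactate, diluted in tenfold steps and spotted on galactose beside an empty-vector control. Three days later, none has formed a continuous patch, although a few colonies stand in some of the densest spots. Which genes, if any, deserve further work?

None can be rejected yet. Q97 aggregates within hours, so even co-induced Hsp104 may yield only scattered colonies. Count those colonies across independent transformants: recurrence with a candidate, but not with empty vector, supports suppression.

Then grow fresh transformants overnight in selective 2% galactose, equalize densities and spot again. Call hits mainly from this plate, where suppressors should grow uniformly while identically treated empty vector stays inhibited. The preculture probably allows gradual loss of Rnq1 seeds and outgrowth of protected cells. Evidence for this is limited, so pilot both routes with Hsp104 and empty vector.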